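When does "found with" mean "found in"? Grinding and culturing a lymph node recovers bacteria from its immune tissue, but also from its outer casing and adjoining vessels. The colony count therefore exaggerates how many got in.

A fluorescent tension map of a cell's bottom membrane reads high around the outline, probably because the image there includes upper membrane too. The mechanisms differ, but in each case a compartment appears to be credited with its neighbour's signal.

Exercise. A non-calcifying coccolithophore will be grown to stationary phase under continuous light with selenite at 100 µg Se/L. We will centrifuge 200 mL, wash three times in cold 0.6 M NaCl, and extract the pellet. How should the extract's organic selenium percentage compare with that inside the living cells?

Solution. Extraction merges each cell's surface with its interior, so both are reported as one. The surface is the counterpart of the node's casing, and it carries selenite. Expect too low an organic percentage, suggesting a larger store of unconverted selenium than exists.

We cannot separate these compartments by looking, so we must strip one. Saline alone leaves selenite attached. Include 25 mM sodium phosphate in each of three cold centrifugal washes of 0.6 M NaCl and 2.4 mM NaHCO₃, pH 7.5. Judge the outcome from cell extracts, where selenite should approach a plateau while organic species remain largely stable, and report the remainder as putative, wash-resistant selenite.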